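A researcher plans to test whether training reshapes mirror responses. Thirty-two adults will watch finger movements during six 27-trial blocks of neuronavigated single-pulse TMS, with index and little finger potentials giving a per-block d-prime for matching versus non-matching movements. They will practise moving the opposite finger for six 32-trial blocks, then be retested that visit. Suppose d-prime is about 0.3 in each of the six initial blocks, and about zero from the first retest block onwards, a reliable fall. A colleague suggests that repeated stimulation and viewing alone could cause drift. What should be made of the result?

I start with what d-prime responds to: the difference between a muscle's potentials during matching and non-matching movements, divided by their variability. A general rise or fall in excitability affects both trial types and largely cancels. Reaching zero requires losing the selectivity or swamping it with noise.

If training did nothing and repeated pulses and viewing caused habituation, I would expect some decline across the first 162 trials. Instead, six blocks stay at 0.3, and the whole fall is present at the first retest. Training adds 192 viewings, but drift would have to be absent throughout baseline and then finish within that interval. That is possible, but it is a poor explanation of this shape.

Could finger fatigue or a shifted coil hide an intact response? Neuronavigation limits coil error, and 192 light movements should cause little fatigue. Even doubling the variability would only reduce d-prime to 0.15, and fatigue should ease across the retest blocks. Comparable amplitudes, variability and background EMG before and after would settle this from the existing recordings.

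I would read the result as good evidence that the training abolished the net muscle-specific mirror response for the duration of the retest, with drift an unlikely cause. A value of zero does not show reversal, nor whether the original mapping was erased or offset by a newly learned one. A group practising matching movements would be needed to attribute the change specifically to the opposite pairing, but the fall after training stands without it.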